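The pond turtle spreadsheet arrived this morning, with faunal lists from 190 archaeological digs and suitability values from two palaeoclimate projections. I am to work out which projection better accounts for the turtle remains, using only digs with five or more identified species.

These lists grow from whatever was deposited, preserved and identified, which varies by place. Long lists, even turtle-free ones, may therefore cluster where suitability is predicted. Keeping only those can sacrifice easy true negatives, depressing specificity, true skill statistic and AUC while sensitivity and precision improve. That expectation is tentative, so with thresholds fixed on modern data I will check whether rich absences are predicted suitable more often than poor ones. Then I will score both projections at every minimum from one to five, noting prevalence, and ask whether their order holds.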